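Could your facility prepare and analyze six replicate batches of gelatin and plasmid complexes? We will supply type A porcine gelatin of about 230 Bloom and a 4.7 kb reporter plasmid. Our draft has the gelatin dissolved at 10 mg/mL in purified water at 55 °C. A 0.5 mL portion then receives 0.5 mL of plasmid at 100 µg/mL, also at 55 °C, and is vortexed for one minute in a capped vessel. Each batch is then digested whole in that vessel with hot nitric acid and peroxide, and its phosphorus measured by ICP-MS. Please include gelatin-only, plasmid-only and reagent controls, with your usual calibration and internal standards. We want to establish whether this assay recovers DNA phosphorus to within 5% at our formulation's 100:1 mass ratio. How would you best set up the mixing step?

Each batch contains 5 mg of gelatin and 50 µg of DNA, which carries a little under 5 µg of phosphorus. The 5% tolerance is therefore about 0.25 µg. Mixing matters to this assay only insofar as it changes how much phosphorus enters the vessel or stays there.

Vortexing might nick the plasmid, and small temperature differences might alter the size of the complexes, but neither changes the number of phosphorus atoms. Material that sticks to the wall or gels on cooling will still meet the acid, because the whole batch is digested in place. Phosphorus in the gelatin could be appreciable, since just 50 µg per gram would equal the entire tolerance. However, the gelatin-only control measures that contribution for subtraction, and the reagent control covers the acid and vessel. Any effect of digested gelatin on the signal that escapes the internal standards is part of what the experiment should reveal.

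How much plasmid is actually delivered? Air-displacement pipettes are calibrated near room temperature, and liquid at 55 °C warms and humidifies the air cushion. Delivery can be off by a few percent and drift as the tip warms. A shortfall of 15 µL would read as 97% recovery from a perfect assay, using more than half the allowance. Comparison with the plasmid-only control cancels a constant error, but it cannot cancel differences between additions. With so narrow a tolerance, a sound assay could fail or a marginal one pass. Weighing would settle this, since each addition is about 500 mg and easily measured to a fraction of a percent.

The facility should keep the proposed concentrations, temperature and one-minute vortex, working directly in its capped digestion vessels. The one addition is to determine each delivered portion by mass, controls included, weighing the closed vessels at room temperature and rewarming the gelatin before mixing. Mixing is then very unlikely to limit the result, although whether recovery falls within 5% remains for the measurement to show.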